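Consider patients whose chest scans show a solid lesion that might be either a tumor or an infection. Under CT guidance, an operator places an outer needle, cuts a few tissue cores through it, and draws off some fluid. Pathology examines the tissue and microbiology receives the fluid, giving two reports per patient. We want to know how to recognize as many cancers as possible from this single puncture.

A cancer is recognized only if its cells reach a microscope. Cores may crumble or sample neighboring inflammation. Suction collects cells differently, but tumor cells sent for culture go unseen.

Let m be the fraction of cancers that cores miss, and r the fraction of those detectable in the aspirate. Examining both leaves:

Missed fraction = m × (1 − r).

The aspirate's overall sensitivity does not appear. It can be the weaker specimen and still help by catching different cancers. With r near one half, misses roughly halve.

So fix two or three cores in 10% formalin. With the gun removed, attach a 10 mL syringe to the introducer and aspirate before withdrawing. Keep sterile portions for culture and, where plausible, tuberculosis PCR. **Put the remainder in formalin for a paraffin cell block**, however good the cores look. Count malignancy in either specimen, and pursue suspicious lesions when both are negative.

That value of r rests on limited retrospective evidence. Estimate yours by dividing cancers found only in the block by all core-missed cancers, including inadequate cores, confirmed through further tissue or about two years of follow-up.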